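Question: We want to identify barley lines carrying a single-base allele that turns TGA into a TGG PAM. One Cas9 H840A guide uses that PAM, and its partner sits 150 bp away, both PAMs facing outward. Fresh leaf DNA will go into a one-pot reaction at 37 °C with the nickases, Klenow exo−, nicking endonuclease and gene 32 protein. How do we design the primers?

Best answer: Most people would ask whether one base can give enough discrimination, but yours is a required PAM base, which is where you want it.

Think instead about having proteins parked at both ends of the stretch being copied. A polymerase that meets a firmly bound protein may go no farther, and primers designed against the full sequence then face a truncated template.

In this reaction, the evidence points indirectly to Klenow stopping at the opposite Cas9. The first strand would lack that site's flap sequence, so a primer relying on it couldn't begin round two. Both alleles would look blank, and you would discard the lines you wanted.

Put the binding strength in the 3′ overhang, the part reaching past the R-loop toward the other site. It needs a predicted Tm above 50 °C with the rest of the primer left out. That is a practical cutoff for a mixture in which gene 32 protein destabilizes duplexes. Build each primer from a 5′ nicking tail, 16 flap-binding bases (their Tm is uncritical), and roughly 15–25 overhang bases, adding more until the overhang clears the cutoff.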